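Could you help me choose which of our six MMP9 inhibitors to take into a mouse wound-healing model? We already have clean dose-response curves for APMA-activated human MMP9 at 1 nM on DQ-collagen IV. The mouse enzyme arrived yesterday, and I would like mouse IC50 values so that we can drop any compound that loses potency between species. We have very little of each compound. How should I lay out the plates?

Most people would put the mouse enzyme straight into the existing assay. That could waste your compounds, because DQ-collagen IV is human material, and 1 nM mouse MMP9 reportedly fails to digest it detectably despite being active. Your uninhibited wells would match the blank, leaving nothing to inhibit.

Support for this is slim, so first run both enzymes without compounds on your collagen and on DQ-gelatin. Expect only the human enzyme to light up collagen, and both to light up gelatin. If mouse MMP9 fails on both, revisit its activation and quality.

Then move both species to 25 µg/ml gelatin for 30 minutes. Begin with 0.25 nM human and 1 nM mouse enzyme, and verify that initial rates scale with concentration. Once the uninhibited signals clearly exceed the blank, titrate each compound and calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

Fit both sets of IC50 values from those plates. Reusing your human collagen values would confound enzyme species with substrate and could eliminate a good candidate.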